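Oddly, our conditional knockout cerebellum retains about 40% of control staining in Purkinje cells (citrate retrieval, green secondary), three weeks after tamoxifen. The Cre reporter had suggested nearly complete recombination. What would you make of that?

I wouldn't read that as 40% protein remaining until you know the background. Purkinje cells accumulate lipofuscin, which glows in green, and they often bind antibodies nonspecifically. First look cell by cell: a mixture of fully bright and blank cells suggests incomplete deletion, whereas uniform dimming suggests background or lingering protein.

Run a retrieved knockout section without primary at the same settings. Granules visible in several channels indicate lipofuscin, which 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes should suppress. If your reporter is GFP or YFP, smooth fill could be fluorescence that survived retrieval, so switch to a 647 secondary. A clean slide still leaves primary cross-reactivity, best checked with an independent antibody.

If the signal is real and uniform, the protein may simply be long-lived, and it should fall further by six to eight weeks. Check the epitope too, since an antibody binding outside the deleted exons may detect a truncated product.

If it's mosaic, the reporter has probably overestimated deletion, as reporters often recombine more readily than the target allele. Confirm with an in situ probe confined to the floxed region, then consider a longer tamoxifen course. Whole cerebellum PCR or westerns can mislead here, because Purkinje cells are such a small fraction of the tissue.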